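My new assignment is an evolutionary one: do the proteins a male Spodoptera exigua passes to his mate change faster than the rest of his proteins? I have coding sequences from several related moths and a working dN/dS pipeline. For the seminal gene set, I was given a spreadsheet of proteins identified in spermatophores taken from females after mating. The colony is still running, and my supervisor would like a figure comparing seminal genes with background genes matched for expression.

Before aligning anything, I have to ask who made the proteins in this spreadsheet. The samples took shape against female tissue, so an unknown share may be hers. Conserved female proteins would pull my seminal average down, and rapidly evolving ones would push it up. Deleting everything seen in virgin females would create another bias by removing real seminal proteins that she also expresses.

The gene set needs better starting material. Fortunately, an S. exigua male only needs his partner to get the spermatophore started, and he will finish it externally after she is gone.

My bench plan is to put virgin adults together after lights-off, time the onset of copulation, and gently separate each couple five minutes later. The female comes out, and the live male goes into a clean cup. Once his spermatophore is finished, I lift it off with clean forceps and snap-freeze it at once, keeping that interval uniform. The extraction buffer gets protease inhibitors.

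I have no dependable figure for waiting time or yield. I will practise on a few couples, note when enlargement ends, and judge bulb, neck and filling against freshly dissected natural specimens. Unfinished or damaged ones get discarded.

Cleavage can happen even without the female, apparently through enzymes he supplies, so I will include semi-tryptic matches to help detect processed proteins.

Next I will compare the identifications with virgin male accessory glands, virgin tracts of each sex, and the old spreadsheet. This matters because support for the approach comes from blotting just one protein. Brief contact may leave female material, and external specimens may differ from natural ones.

Only then will I calculate dN/dS against the matched background. Proteins found only in the dissected samples will be marked as uncertain in origin, and I will draw the figure with and without them.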